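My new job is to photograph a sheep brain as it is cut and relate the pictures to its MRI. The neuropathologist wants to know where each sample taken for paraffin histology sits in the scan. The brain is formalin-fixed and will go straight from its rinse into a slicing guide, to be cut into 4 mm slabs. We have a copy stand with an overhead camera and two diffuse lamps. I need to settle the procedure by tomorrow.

Is there any reason to tilt the camera? There would be if I were photographing tissue inside paraffin. Deeper anatomy shows through wax, so one images the polarized surface reflection, with the light shifted a few degrees from Brewster's angle to recover contrast from under the knife marks.

These slabs will be photographed before they ever meet wax. There is no translucent embedding material around them, and fixed gray and white matter differ visibly in ordinary light. The overhead camera is the right tool, and I will proceed as follows.

First, I will level the camera so that its sensor is parallel to the table, and set the lamps at roughly 45° on either side. A dark, matte background will make the outlines easy to extract.

Second, I will photograph a ruler and a gray card at the height of a slab's upper face. Then I will lock focus, exposure and white balance, checking that the white matter is not overexposed.

Third, I will cut from front to back, number the slabs and mark the left side. Each gets a gentle blotting to reduce glare, and I will photograph both faces, recording which is which.

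Fourth, I will take another picture after each sample is removed, with its cassette number in view. That ties the histology to a location.

Fifth, I will scale the images, put them in order at 4 mm spacing, and match them to the MRI using the outer contour, ventricles and white matter. Slabs can shift and bend when handled, so I will inspect each match individually.

Last, I will transfer the sample outlines to the scan and ask the neuropathologist to confirm the nearby landmarks.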